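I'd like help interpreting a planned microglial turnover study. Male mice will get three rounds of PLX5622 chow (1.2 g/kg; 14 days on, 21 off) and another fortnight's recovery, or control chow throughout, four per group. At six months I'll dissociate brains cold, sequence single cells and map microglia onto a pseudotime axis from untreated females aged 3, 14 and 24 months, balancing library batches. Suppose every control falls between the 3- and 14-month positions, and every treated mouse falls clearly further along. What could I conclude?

You could conclude that repeated depletion and repopulation shifts microglia towards an older-looking transcriptional state than that of age-matched controls, and that the shift is present five weeks after the last dose.

The mouse is the replicate, and complete separation of four against four gives a two-sided exact rank-test p of about 0.03. Cold dissociation limits artificial activation, and balanced libraries keep batch from tracking treatment.

The female reference might give you pause, because microglial ageing differs between the sexes. However, both experimental groups are male, so a sex offset would move them together. To mislead you, the axis would have to fail to track ageing in males, whereas the main ageing changes are shared between sexes and your six-month controls land where their age predicts. The comparison therefore holds.

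Report each mouse's median pseudotime, the group difference and the genes driving it. Describe the result as an advance along an ageing-associated expression trajectory, since pseudotime orders cell states and is not measured in months.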